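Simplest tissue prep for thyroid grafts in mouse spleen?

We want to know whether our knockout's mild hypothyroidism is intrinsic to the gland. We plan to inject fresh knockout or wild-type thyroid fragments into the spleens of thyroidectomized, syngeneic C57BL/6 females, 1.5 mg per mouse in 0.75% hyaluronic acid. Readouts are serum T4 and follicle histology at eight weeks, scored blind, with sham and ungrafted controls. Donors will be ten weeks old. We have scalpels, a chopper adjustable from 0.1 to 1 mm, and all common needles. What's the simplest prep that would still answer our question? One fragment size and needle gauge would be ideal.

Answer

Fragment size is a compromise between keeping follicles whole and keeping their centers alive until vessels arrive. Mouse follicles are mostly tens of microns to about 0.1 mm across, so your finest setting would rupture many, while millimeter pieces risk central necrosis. The best size therefore depends on how long the centers must wait for blood in this particular organ, and geometry won't tell me that. Experimental results suggest that the spleen reperfuses them in about two days, and that overmincing is the greater risk. Fragments around 0.2 mm tend to vanish, whereas 0.5 to 0.7 mm ones persist. The cause is unproven, but poor take could easily mask or mimic your mild defect.

I'd use 0.7 mm pieces and a 20-gauge needle for everyone. They are soft enough to squeeze through the slightly narrower bore, and anything larger risks splenic bleeding. The evidence is thin and labs disagree, so confirm surviving follicles in a few wild-type grafts at four weeks before committing your knockouts.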